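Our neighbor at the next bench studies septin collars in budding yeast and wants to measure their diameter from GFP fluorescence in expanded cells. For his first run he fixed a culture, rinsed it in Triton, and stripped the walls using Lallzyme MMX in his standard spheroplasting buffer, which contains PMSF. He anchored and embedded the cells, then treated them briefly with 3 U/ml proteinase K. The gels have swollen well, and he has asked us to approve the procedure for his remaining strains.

We would hold off because of the PMSF in that buffer. A swollen gel can contain cells that have hardly grown. In fission yeast, such light proteinase K treatment appears to rely on extra cleavage by a protease present in Lallzyme, and inhibition leaves cells compact or deformed. Collar diameters from cells like those would be misleading.

That interpretation is tentative and may not carry over to budding yeast, so he should settle it on one culture. He can divide it, digest the walls with and without PMSF, and give both halves 3 U/ml of assayed proteinase K for 30 minutes at 37°C. In both, he should protect GFP by leaving out the Triton rinse and including 0.05% fresh glutathione during polymerization.

Next he should measure cells and nuclei against unexpanded controls. Both should enlarge as much as the gel. If the uninhibited cells still lag, he should confirm that the wall is gone, then raise proteinase K to the lowest dose giving uniform expansion. Any later change in wall digestion calls for another titration.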